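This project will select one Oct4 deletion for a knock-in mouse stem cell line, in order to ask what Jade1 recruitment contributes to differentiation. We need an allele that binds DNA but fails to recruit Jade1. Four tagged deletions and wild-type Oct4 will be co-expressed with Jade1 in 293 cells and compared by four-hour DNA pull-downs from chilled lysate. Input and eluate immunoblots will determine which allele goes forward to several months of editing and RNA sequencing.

**Protection.** A deletion that degrades during binding could be chosen wrongly as recruitment-defective, despite a normal input. Chilling and standard cocktails may not restrain the proteasome. All lysates, controls and binding buffers will therefore receive the usual inhibitors plus fresh MG-132 at 20 µg/mL, diluted 1:500 from 10 mg/mL in DMSO.

**Eligibility.** Because this treatment is sparsely documented, we will first compare it with DMSO alone. Whole reactions, including beads, will be blotted for the shared tag and Jade1 at the beginning and end of binding. No allele will be ranked until final/initial signal is near one for both proteins. Continued loss will prompt shorter binding or adjusted inhibitors.

**DNA.** Beads will carry the MORE element, which supports Jade1 recruitment better than the simple octamer. Binding and three washes will use 100 mM KCl.

**Scoring.** We will calculate bound/input Jade1 and subtract the corresponding Jade1-only value. If alleles change Jade1 inputs greatly, we will add equal amounts of separately expressed Jade1.

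**Decision.** Editing will proceed only with a stable deletion that scores low at Oct4 recovery comparable to wild type.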